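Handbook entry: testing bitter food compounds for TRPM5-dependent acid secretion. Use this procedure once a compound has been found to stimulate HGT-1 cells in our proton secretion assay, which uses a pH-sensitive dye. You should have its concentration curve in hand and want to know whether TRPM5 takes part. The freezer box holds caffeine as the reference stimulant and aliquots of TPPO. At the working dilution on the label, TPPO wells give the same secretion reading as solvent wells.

Use an ordinary blocker comparison. Knockdown has to take over when a blocker disturbs the measurement by itself, as in SBFI sodium assays on these cells, where 500 μM TPPO gives a rise about as large as that from 3 mM caffeine. Our working dilution leaves the secretion baseline unchanged, so that difficulty does not apply.

1. Seed the cells evenly and load all wells with dye for the same time. Differences in density or loading add noise that can hide partial inhibition.

2. Assign wells to solvent, test compound, TPPO, and compound plus TPPO. Keep the final solvent concentration equal, so that each stimulated condition has a matching reference.

3. Include caffeine with and without TPPO. TRPM5 blockers reduce caffeine-evoked proton secretion in this line, so the pair shows whether the cells and the aliquot are working.

4. Add TPPO before the stimulant, keep it present, and read every condition at the same interval. Secretion develops over time, so uneven timing can resemble a drug effect.

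5. Run six wells per condition on at least four independent occasions. Average the wells within each run, because wells from one plate are not independent experiments.

6. Calculate the unblocked response as compound minus solvent, and the blocked response as combination minus TPPO. Fractional inhibition is 1 − blocked/unblocked. Compare the two responses as pairs across runs, which allows for daily variation.

7. Report a reproducible decrease as support for TRPM5 involvement. Do not demand complete inhibition, because secretion depends only partly on this channel.

8. Record the TPPO concentration and limit the conclusion to secretion. Sodium entry and acid output do not change in proportion, so this percentage does not describe sodium influx.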